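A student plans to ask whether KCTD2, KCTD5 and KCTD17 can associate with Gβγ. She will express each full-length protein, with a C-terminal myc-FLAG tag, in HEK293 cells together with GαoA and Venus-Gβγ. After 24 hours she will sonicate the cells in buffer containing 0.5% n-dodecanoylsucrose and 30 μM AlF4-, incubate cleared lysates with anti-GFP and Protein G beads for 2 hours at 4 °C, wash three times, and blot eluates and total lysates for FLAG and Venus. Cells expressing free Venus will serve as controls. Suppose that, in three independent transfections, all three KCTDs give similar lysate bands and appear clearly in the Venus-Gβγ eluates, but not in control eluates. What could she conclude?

Free Venus controls for binding to the fluorophore, antibody and beads, provided its recovery is comparable, which her Venus blot will show. What it cannot reveal is a bridging partner. These KCTDs can form mixed oligomers, so endogenous KCTD5, for example, might link tagged KCTD2 or KCTD17 to Gβγ. The smaller endogenous pool would have to carry enough overexpressed protein to give clear bands. That is possible, though less likely as the whole explanation, and it would still be association within a complex.

Tag position is also untested, and the C-terminal region contributes to Gβγ binding. However, obstruction or poor expression would tend to cause a false negative. All three proteins are similarly expressed and recovered, and a small myc-FLAG tag is unlikely to create Gβγ-specific binding.

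She can conclude that KCTD2, KCTD5 and KCTD17 can each associate with Gβγ in lysates of overexpressing HEK293 cells, under conditions where AlF4- favours its release from GαoA. That answers her question, although it does not establish direct contact, equal affinities or association at native levels in intact cells.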